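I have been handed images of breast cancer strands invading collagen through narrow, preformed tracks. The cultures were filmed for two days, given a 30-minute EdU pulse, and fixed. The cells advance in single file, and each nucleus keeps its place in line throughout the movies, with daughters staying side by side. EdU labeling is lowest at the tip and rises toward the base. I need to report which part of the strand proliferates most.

EdU can understate leader divisions when cells copy their DNA at the rear and then overtake their neighbors during G2. Evidence for that drift is mixed, so it needs checking in each system. Here the movies already supply the check. Nobody overtakes, so a follower that replicates also divides as a follower, and the usual reading applies.

I will divide EdU-positive nuclei by total nuclei at each rank, summarize across independent cultures, and report that proliferation is highest toward the base. No additional stains are needed.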